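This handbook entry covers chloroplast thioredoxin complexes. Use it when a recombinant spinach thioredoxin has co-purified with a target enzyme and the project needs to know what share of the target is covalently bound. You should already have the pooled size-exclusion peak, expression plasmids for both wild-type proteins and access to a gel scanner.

1. Determine the molar ratio on a reducing gel. This records association whether or not the disulfide survives handling.
2. Prepare the complex again with thioredoxin's second active-site cysteine replaced by alanine. This is the essential control. In related isomerases, that resolving residue apparently escapes N-ethylmaleimide (NEM) while buried, then severs most links during denaturation. Raising the dose or time does not help.
3. Incubate both preparations in 20 mM NEM for 10 minutes at room temperature to cap exposed thiols. Heat in SDS buffer, with and without excess reductant, at 95°C for 5 minutes.
4. Load equally and calculate 1 − (nonreduced target monomer ÷ reduced target monomer). Missing monomer represents linked target.
5. Check that both adducts migrate alike, because mutants can capture non-native species.
6. Compare the values. Wild-type linkage far below association, with a large gain in the mutant, suggests bond loss. Do not borrow a correction factor, since the effect is documented for very few complexes.
7. Record wild type as a lower bound beside the ratio and mutant value. The mutant may exaggerate a short-lived linkage.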